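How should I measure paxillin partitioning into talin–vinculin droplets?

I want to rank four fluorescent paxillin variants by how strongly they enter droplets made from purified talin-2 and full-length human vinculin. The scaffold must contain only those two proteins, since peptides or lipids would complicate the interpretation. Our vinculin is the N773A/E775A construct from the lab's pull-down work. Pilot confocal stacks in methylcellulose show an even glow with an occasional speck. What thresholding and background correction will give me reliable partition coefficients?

Best answer: You need a dense phase first, and those specks are unlikely to be one. Both proteins are autoinhibited. Vinculin's head grips its tail at two contacts, and N773A/E775A weakens only one, leaving it too closed to condense talin-2.

Add K944Q, R945Q and K1061Q to your existing full-length construct. The talin-binding D1 fragment is no shortcut, because it gives no droplets either.

Premix the fivefold mutant with dimerisation-competent talin-2 and dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, allowing for salt from the stocks. Try 1 to 6 µM of each and image after an hour at room temperature. Confirm that the droplets fuse, recover from bleaching and fail to form when vinculin also carries A50I. Run your old construct alongside, since the requirement may differ outside low-salt, crowded buffer.

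Then add trace paxillin, segment on a scaffold channel and calculate (interior intensity − blank)/(exterior intensity − blank), using a sample without fluorescent paxillin as the blank. Compare variants in droplets of equal age.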